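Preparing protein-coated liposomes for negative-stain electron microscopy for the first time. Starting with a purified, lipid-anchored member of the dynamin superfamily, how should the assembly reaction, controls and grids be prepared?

Mix the protein with liposomes first, then trigger assembly with a nucleotide that holds it in the active state. These starting conditions assume a prenylated protein such as farnesylated GBP1.

1. Dry 1 mg of brain polar lipids, or a blend resembling the target membrane, and leave under vacuum for an hour. Rehydrate in 1 mL of 20 mM HEPES pH 7.5, 150 mM NaCl and 5 mM MgCl2. Avoid phosphate, which precipitates uranyl stains.

2. Freeze and thaw five times, then extrude 21 times through a 100 nm filter. Bath sonication also works, but gives less uniform vesicles.

3. Spin the protein at 100,000 g for 15 minutes at 4 °C to remove aggregates.

4. Combine 5 µM protein with 0.2 to 0.5 mg/mL lipid in 20 µL. Add 10 mM NaF, 300 µM AlCl3 and finally 1 mM GDP to form GDP·AlFx. Sample after 10 and 30 minutes at room temperature. Some family members assemble better with 1 mM GMPPCP or GTPγS.

5. Prepare controls containing liposomes alone in the activating mixture, protein and liposomes without nucleotide, and activated protein without liposomes. The last matters most, because free polymers can resemble small coated vesicles.

6. Glow-discharge continuous carbon grids for about 30 seconds. Apply 4 µL of sample for a minute and blot from the edge.

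7. Wash briefly with buffer, touch to two drops of 2% uranyl acetate, and hold on a third for 30 seconds. Blot, leaving a thin film, and air-dry. Follow local rules for uranium handling and waste.

8. Survey at low magnification, then image at 30,000 to 50,000 times.

Look for a regular fringe or striated tubules absent from the controls. Collapsed, cup-shaped vesicles are a normal drying artefact. If grids are crowded, dilute just before application in buffer containing the same nucleotide mixture, so the coat stays assembled. If vesicles look bare, check binding by flotation, since free polymers also pellet. For GBP1 specifically, substituting Folch fraction I for brain polar lipids can favour free polymers over coats. This varies between labs, so if you use Folch, test it beside polar extract and try adding 25% cholesterol if binding is poor.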